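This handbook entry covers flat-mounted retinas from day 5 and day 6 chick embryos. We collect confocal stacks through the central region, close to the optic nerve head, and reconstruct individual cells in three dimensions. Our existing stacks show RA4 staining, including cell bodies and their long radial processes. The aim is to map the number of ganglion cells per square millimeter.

1. Stain fresh, stage-matched mounts for Islet1 and Prox1, because RA4, like neurofilament-M, temporarily marks precursors of all retinal neuron classes.
2. Map Islet1-positive, Prox1-negative nuclei throughout each stack. Prox1 flags horizontal cells.
3. Disregard outline and depth when assigning identity, since amacrine and horizontal precursors also head toward the vitreous.
4. On day 6, omit choline acetyltransferase-positive cells or verify with Brn3a, because cholinergic amacrine cells pass step 2.
5. Check that counted cells lack the amacrine marker AP2α, as support for these markers is mainly qualitative.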